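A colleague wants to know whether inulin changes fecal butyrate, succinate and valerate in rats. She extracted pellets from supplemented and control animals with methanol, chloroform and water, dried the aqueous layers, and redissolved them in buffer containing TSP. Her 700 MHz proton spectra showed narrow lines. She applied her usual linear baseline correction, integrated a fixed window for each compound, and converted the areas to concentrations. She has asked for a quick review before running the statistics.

Spectra like hers arise from metabolites plus whatever else survives extraction, probably including macromolecules. The resulting background at 1–5 ppm varies between samples, even when lines are narrow. Each integral gains background height times window width, which neither linear correction nor normalization removes. A diet that changes the background could therefore appear to change valerate.

She should overlay equally scaled spectra and look for baselines fanning apart. If they do, her best option is to prepare fecal water throughout and spin it through 3 kDa filters, rinsed ten times, at 14,000 × g for 30 minutes at 4 °C.

Otherwise, she should filter matched aliquots from both diets as references. From each point in the unfiltered spectra, she should subtract the minimum within 175 Hz on either side, then subtract the mean of the result's signal-free first sixteenth. She should try several widths, use the best match to the references throughout, exclude water, and reintegrate.

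Support for this correction is largely visual, so key concentrations need checking by standard addition.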